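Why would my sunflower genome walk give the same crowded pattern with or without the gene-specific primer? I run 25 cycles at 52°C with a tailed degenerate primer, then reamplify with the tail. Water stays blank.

Your products almost certainly have the degenerate primer at both ends, most likely because 25 cycles at 52°C give it too many chances to bind. Both ends then carry the tail, so the tail primer amplifies them on its own, and sunflower's large, repetitive genome supplies plenty. The blank water fits this, since the background needs genomic template.

I'd change the reaction to favor your target:

1. Start with 15 to 20 linear cycles using only the outer gene-specific primer, annealing at about 62 to 65°C, on 20 to 50 ng of DNA.
2. Add the degenerate primer for just one to three cycles at 52°C, then end round one. This is the main change. A real flank needs only one inefficient priming by the degenerate primer while background needs two, so fewer chances should favor the flank. If the walk then gives nothing, try a single cycle at 25 to 30°C.
3. Dilute the product 1:50 to 1:100 and reamplify with the tail plus a nested gene-specific primer, since fewer cycles alone may not clean up a single-copy target. Try 0.4 µM nested primer and 0.1 µM tail.
4. Repeat your control without gene-specific primers, and pursue only bands missing from it. A faint smear there is fine. A third nested primer should shorten real products by the predicted amount.

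First check that your specific primers work in an ordinary PCR within the known sequence, point toward the unknown flank and avoid repeats, since a dead primer would also give identical lanes. Accept a walk only if its read continues through known sequence beyond the primer.

If background still dominates, move to adapter-ligation suppression PCR on three or four separate blunt digests.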